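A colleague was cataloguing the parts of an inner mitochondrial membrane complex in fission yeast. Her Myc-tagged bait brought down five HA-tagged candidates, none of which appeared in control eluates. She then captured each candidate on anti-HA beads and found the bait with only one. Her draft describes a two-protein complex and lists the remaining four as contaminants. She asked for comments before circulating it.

The four rejections are premature. A true subunit may precipitate with its partner in just one direction, perhaps because its tag is buried or the complex separates during capture. Reverse recovery adds support when it works and settles nothing when it fails.

She should base the assignment on native PAGE. After finding mild detergent conditions that give a sharp bait band, she should run membranes from each strain and probe for Myc and HA. Each antibody needs a lane lacking its tag, because a large nonspecific anti-HA band could make all five look assembled. Any candidate that repeatedly migrates with the bait then qualifies, given the specific pull-downs she already has.

Where a band is absent, her next experiment is a series of decreasing detergent concentrations, blotted for both proteins. Even a sharp complex may have shed a subunit. Only if the band stays absent should she try the other terminus or settle for reporting association. Experience with other complexes is mixed, so she should see how an established subunit fares in these tests.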